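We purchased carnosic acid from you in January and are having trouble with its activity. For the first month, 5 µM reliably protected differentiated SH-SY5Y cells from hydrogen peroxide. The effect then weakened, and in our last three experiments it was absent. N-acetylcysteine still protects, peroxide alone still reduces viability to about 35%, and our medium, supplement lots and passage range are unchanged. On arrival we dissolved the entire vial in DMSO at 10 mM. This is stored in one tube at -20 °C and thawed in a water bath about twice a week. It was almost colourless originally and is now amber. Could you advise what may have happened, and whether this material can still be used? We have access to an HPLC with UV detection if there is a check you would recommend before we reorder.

Your carnosic acid has most likely oxidised in the DMSO stock, and I would stop using that tube. It is a catechol that readily oxidises in solution to a quinone, carnosol and further products, which fits the amber colour and gradual loss of activity. Repeated warming and opening speeds this up by admitting air and moisture. Your unchanged peroxide response and NAC protection suggest the assay itself is sound. Increasing the dose will not reliably compensate, because some breakdown products have their own biological activity.

You can reorder without further testing, but HPLC offers a quick confirmation. Dilute the stock to about 100 µM in acetonitrile containing 0.1% phosphoric acid and inject 10 to 20 µL promptly, alongside a matching DMSO blank. A reasonable starting method is a 150 × 4.6 mm C18 column with 60:40 acetonitrile to 0.1% aqueous phosphoric acid at 1 mL/min, detecting at 230 and 280 nm. Expect a reduced parent peak and additional peaks, with carnosol eluting earlier. A single large peak could itself be a breakdown product, so keep a little old stock to compare with fresh material.

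Store the new powder dry and dark at -20 °C, and dissolve only part of it at a time if practical. Use fresh anhydrous DMSO at 10 mM and freeze single-use aliquots of 10 to 20 µL at -80 °C, ideally under argon or nitrogen. Thaw each at room temperature, dilute into medium immediately before dosing and discard the remainder. I would replace stocks monthly until your HPLC shows that they last longer.

For your next experiment, compare old and fresh stocks at 5 µM with your usual vehicle, peroxide and NAC controls. If fresh material also fails, check the pretreatment time and the cells' differentiation, since carnosic acid acts largely by inducing Nrf2-dependent defences, which NAC protection does not test.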